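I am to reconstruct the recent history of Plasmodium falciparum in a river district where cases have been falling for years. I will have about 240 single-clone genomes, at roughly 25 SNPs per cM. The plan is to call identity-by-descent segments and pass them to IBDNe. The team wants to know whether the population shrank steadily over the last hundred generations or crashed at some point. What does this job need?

Above all, I need to know what a steady decline looks like through my pipeline, because IBDNe often dips around 20 generations ago without any crash. In simulated shrinking populations, segments from ancestors under 1.5 generations back cause part of that dip, and removing them greatly reduces it. A 4 cM minimum would keep them, since they are long. Labs get differing results, so I need my own test.

I'll use hmmIBD at 2 cM. I'll simulate a smooth decline with our sampling, recombination rate and markers, saving the genealogies. Then I'll drop true segments younger than 1.5 generations, plus calls overlapping them in the same pair, and fit both sets before and after.

If the dip shrinks, relatives become a possible explanation in our district. I can't date real segments, and pruning until no pair shares over half its genome still leaves dips. Stricter pruning is unproven, so I'd compare thresholds against my simulated history.

I'll report the broad trend and call any such dip a possible artifact, unless independent evidence supports a crash.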